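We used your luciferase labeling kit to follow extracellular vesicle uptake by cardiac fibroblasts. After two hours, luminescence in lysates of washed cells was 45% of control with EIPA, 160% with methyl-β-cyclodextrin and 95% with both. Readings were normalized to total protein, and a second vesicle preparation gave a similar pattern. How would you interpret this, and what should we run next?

Your pattern suggests that much of the uptake is through macropinocytosis, while cyclodextrin increases signal by a separate effect. EIPA leaves 45% of the signal alone and about 59% with cyclodextrin present. Independent effects would predict 72% for the combination, so 95% could reflect some extra EIPA-resistant signal, if that gap exceeds your replicate scatter.

Cholesterol depletion may be increasing surface binding, which washed lysates cannot distinguish from entry. It could also increase true uptake, or detach cells and distort the protein normalization, so check the raw luminescence and protein values first.

Next, repeat all four conditions at 37°C and 4°C with a viability measurement. Lyse half the wells directly, and trypsinize and wash the others before lysis. An increase that persists in the cold or disappears after stripping indicates binding. One that requires warmth and survives stripping supports internalization.

Wash out cyclodextrin before adding vesicles, since it extracts their cholesterol too. A reasonable starting point is 2.5 to 5 mM for 30 minutes without serum, with cholesterol-loaded cyclodextrin as a control. Also spike equal amounts of vesicles into lysates from each treatment to check for effects on the luciferase reaction.

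If the increase is internal, use 70 kDa dextran to see whether macropinocytosis rises with it, then confirm with imaging and PAK1 or Rac1 knockdown.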